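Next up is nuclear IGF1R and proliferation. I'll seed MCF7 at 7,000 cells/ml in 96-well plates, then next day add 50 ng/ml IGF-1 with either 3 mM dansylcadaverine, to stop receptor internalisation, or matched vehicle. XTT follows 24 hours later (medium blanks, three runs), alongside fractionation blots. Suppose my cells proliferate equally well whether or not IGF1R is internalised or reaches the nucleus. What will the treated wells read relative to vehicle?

XTT measures the reducing activity of living cells, so treated and vehicle wells would match only if dansylcadaverine did little besides block internalisation. The main concern is its dose. It is usually applied at roughly 50 to 300 µM, often briefly, whereas this plan uses 3 mM for 24 hours. As a lipophilic weak base, it accumulates in lysosomes, raises their pH and, at high concentrations, causes vacuolation and membrane damage. Ten times the upper end of the usual range for a full day is likely to kill most MCF7 cells, wherever their IGF1R is located.

Matched vehicle and medium blanks cannot correct for this toxicity. The blots might even show less nuclear IGF1R, encouraging the false conclusion that its loss stopped proliferation.

Low seeding density is a smaller concern. Assuming 100 µl per well, there are only about 700 cells, so even the vehicle signal will be weak. That makes the ratio imprecise without changing its likely direction.

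The treated wells should therefore read far below vehicle, probably close to the medium blank, even though proliferation is independent of receptor trafficking. A meaningful test needs a few thousand cells per well and a dansylcadaverine titration, with and without IGF-1, to find a dose that blocks nuclear entry while preserving viability. Cell counts or EdU incorporation, together with an independent block such as clathrin knockdown, would then address proliferation.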